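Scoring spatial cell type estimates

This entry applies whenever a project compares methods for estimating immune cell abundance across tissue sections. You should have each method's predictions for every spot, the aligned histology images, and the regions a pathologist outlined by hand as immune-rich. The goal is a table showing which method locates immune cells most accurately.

1. Withhold judgment on unmarked spots. Outlines sometimes miss entire infiltrates, which penalizes methods that detect them.
2. Gather high-prediction unmarked spots from every method, so none is favored.
3. Include equally many random spots and some outlined spots, because grades need reference points at both ends.
4. Ask a second pathologist to grade shuffled, spot-sized crops blind, so predictions cannot sway the reading.
5. Compare the groups before ranking anything. Candidates graded above random spots and similarly to outlined ones indicate missing annotations, while candidates graded like random spots suggest real false positives.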